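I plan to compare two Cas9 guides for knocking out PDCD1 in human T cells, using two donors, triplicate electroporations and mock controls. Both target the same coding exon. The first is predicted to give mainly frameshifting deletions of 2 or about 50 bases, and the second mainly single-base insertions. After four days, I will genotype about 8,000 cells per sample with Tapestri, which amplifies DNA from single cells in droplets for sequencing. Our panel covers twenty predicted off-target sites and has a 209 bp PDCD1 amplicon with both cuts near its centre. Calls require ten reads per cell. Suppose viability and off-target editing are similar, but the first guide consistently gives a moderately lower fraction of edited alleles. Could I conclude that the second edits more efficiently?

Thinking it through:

With 8,000 cells, each sample holds about 16,000 alleles, so counting error is around half a percentage point. Electroporations will vary more than that, but a gap repeated across triplicates and both donors is unlikely to be noise. Selection also seems weak, since both guides disrupt the same exon, viability is similar, and four days allows only a few divisions.

Random allele dropout in droplets can reach roughly ten percent, but it should affect both guides alike. What matters is whether their different products are equally visible. A single-base insertion or two-base deletion changes the amplicon by at most one percent. A 50-base deletion takes it from 209 to about 159 bp, removing nearly a quarter.

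A central deletion leaves about 80 bases on each side, so the primer sites should survive. The shorter product may even amplify better. However, it must then pass bead cleanups that discard short fragments, although adapters give it some margin, and its reads must align across a long gap. Reads with little sequence beyond the junction can be clipped or left without a deletion call. The ten-read threshold offers no protection, because a cell can pass on its other allele, while one with two poorly recovered alleles simply disappears. Mocks have no such deletions to reveal this.

Could that loss be large enough? Suppose both guides edit 80 percent of alleles, and the long deletion makes up 40 percent of the first guide's edits. Missing half of those gives 64 percent if they are scored as unedited, or 76 percent if they are excluded. That spans a moderate gap, and it would recur in every replicate.

I would therefore not conclude from this result alone that the second guide edits more efficiently. I am unsure how much your pipeline would miss, but fairly confident the risk is large enough to matter. Save bulk DNA from the same samples, and rank the guides only after checking with a droplet digital PCR assay for loss of each intact target site.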